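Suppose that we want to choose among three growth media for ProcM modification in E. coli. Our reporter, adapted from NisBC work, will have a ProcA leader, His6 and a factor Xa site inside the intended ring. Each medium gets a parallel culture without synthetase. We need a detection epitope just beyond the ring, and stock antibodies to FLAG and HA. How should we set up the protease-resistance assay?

Background signal from incomplete digestion might seem the chief danger, but the enzyme-free cultures will account for it. The less obvious issue is that a detection handle will be present during the very reaction being measured, where it can make or obstruct contacts. RNA-binding probes illustrate this: a built-in capture tag can pull down enough unrelated RNA to hide the real target, probably by binding weakly itself.

Here the handle is the epitope, and the danger is lost signal. If it prevents modification, all three media will look useless.

A lanthipeptide's tags belong to its substrate, so choose them afresh for each synthetase. FLAG works with NisBC but can abolish cyclization by ProcM, despite the right leader and that enzyme's broad tolerance. HA can restore it, probably because it is less charged, although this rests on one reporter design. Start with His6 and HA. Capture by one, detect the other, and calculate resistance as 100 times digested signal over mock-digested signal. Confirm that it exceeds the enzyme-free background before ranking media.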